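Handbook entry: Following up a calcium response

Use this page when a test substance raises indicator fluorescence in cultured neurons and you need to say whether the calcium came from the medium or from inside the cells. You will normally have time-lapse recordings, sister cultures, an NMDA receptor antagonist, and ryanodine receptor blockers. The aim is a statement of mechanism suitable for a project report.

Most people first circle the somata and compare inhibitors. However, a somatic rise can ignore MK-801 and vanish under store blockade despite substantial NMDA receptor influx, probably in neurites.

1. Cross vehicle and several concentrations with no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both treatments. Somatic sensitivity to MK-801 can depend on dose.

2. Measure background-subtracted (F − F₀)/F₀, with F₀ as baseline, in somata, neurites, and all cellular area. Separate masks stop bright somata from hiding processes. Each must detect NMDA.

3. Check negative results by adding ⁴⁵Ca with the substance for ten minutes, because neurite imaging is not a validated influx assay. Wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count.

4. Compute block as 1 − (substance with blocker − blocker alone)/(substance − vehicle), since blockers alter resting uptake.

5. Report evoked uptake blocked by MK-801 as NMDA receptor involvement, which may be indirect. Somatic recordings alone support conclusions only about somata.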